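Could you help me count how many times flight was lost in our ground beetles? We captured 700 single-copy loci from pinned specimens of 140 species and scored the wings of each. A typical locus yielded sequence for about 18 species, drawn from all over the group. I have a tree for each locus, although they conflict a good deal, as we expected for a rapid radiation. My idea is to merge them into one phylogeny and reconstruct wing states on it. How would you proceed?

Choose the method for merging your trees from how many species each locus lacks and which ones they are. Your typical locus lacks 1 − 18/140, or about 87%. Hybrid weighted ASTRAL, the natural default, beats unweighted ASTRAL-III at around 20–60% random absence, but can lose to it at 80%, even when gene trees are noisy. One misplaced flightless beetle could add or erase a loss.

1. Calculate the missing fraction for every locus, and plot presence with species ordered by genus to confirm that the gaps are scattered. If loci were confined to clades, I would favor support-weighted ASTRID, although its reliability is unknown beyond roughly half missing.

2. Gather the original gene trees. ASTRAL-III ignores supports and does not need weak branches collapsed. Adding supports can also arbitrarily resolve polytomies among identical sequences.

3. Run Asteroid, unweighted ASTER and ASTRAL-III on those trees. Take Asteroid as your working estimate, since it is usually the most accurate of the three on such sparse data.

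4. Recalculate the missing fraction after any filtering. Above 90%, ASTRAL-III can become much less accurate. Adding Asteroid's splits to its search largely repairs this.

5. Flag every clade that differs among the results. If you also try ASTRID, make sure it imputes distances for species that never share a locus, and treat its answer cautiously.

6. If a disputed clade matters, simulate genes on a plausible species tree, impose your own gaps, and re-estimate gene trees and supports. Compare the methods' Robinson–Foulds errors on the same replicates. Include hybrid weighted ASTRAL, keeping weak branches and rescaling aBayes supports as (3s − 1)/2. The 80% guide rests on thin evidence, and Asteroid's standing against weighted methods is untested.

7. Fit branch lengths to each candidate topology and reconstruct wing states on all of them. Report the range of counts, and identify the losses that appear on every tree.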